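A single mild substitution, E358Q, leaves the scaffold protein CUL3 able to assemble its protein-destroying complex and receive its activating modification. Yet a target protein escapes destruction, probably in part because the complex grips it poorly. Checks on the early requirements of a process can all pass while a later one goes unmet.

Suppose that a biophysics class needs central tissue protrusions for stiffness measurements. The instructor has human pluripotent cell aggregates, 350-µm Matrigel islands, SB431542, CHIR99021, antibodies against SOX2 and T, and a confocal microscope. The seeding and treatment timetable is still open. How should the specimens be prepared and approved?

The convenient test, a SOX2-positive center inside a T-positive rim, resembles the assembly check. It shows that the parts are in place, leaving open whether they will do the work. Relying on it could supply the class with colonies that have no protrusion to probe.

What separates the outcomes here is known from observation, mainly in one cell line. Islands induced when full mostly form domes, usually with the correct markers.

The instructor should therefore feed the morning after seeding and inspect that afternoon. When most islands are at least half covered, with matrix still exposed, begin three days of 10 µM SB431542 and 3 µM CHIR99021, renewed daily. Approve specimens by side views showing a localized protrusion above a flat base.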